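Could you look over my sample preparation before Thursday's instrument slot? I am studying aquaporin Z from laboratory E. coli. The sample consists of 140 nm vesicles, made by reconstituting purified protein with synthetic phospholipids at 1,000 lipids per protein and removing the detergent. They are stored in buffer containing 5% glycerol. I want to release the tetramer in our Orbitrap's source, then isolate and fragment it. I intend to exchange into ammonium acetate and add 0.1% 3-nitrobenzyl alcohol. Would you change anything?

Go ahead with the buffer exchange and the 0.1% 3-nitrobenzyl alcohol. Supercharger strength should suit the amount of lipid around each protein, and your vesicles, at 1,000 lipids per protein, are the kind of sample that recipe was designed for.

I would advise differently for vesicles formed directly from cell membranes. Those have only about 30–50 lipids per protein and are crowded enough to aggregate, so 5% glycerol is a sensible starting additive that charges gently and steadies the spray. Your reconstitution leaves at least twenty times more lipid to disperse, so there is no reason to substitute the weaker agent.

Exchange out the storage buffer, including its glycerol, and add the supercharger shortly before spraying. Use the same emitter size and position throughout. Keep the collision cell low for survey spectra and raise source activation until the tetramer resolves. You can then isolate and fragment it. In a separate acquisition, eject a subunit and confirm that the product masses and charges add up to those of the precursor.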